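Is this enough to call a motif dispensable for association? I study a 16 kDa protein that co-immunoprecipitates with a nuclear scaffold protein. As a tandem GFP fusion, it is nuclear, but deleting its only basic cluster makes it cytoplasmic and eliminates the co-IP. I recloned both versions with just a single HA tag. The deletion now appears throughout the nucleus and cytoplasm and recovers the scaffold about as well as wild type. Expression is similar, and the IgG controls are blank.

Yes, that is a sound reading of your data.

The time to distrust this sort of recovery is when you get the mutant back into the nucleus by attaching another nuclear localization signal. Such a signal usually resembles the basic cluster you removed, so it could conceivably take over the cluster's part in binding, wherever you attach it. You would then need substitutions at the third position of the native core, which importin tolerates, to separate the two functions.

Your recloned mutant carries only HA, which is neither basic nor an import signal. Without the bulky tandem GFP, the protein is small enough to diffuse through nuclear pores. It therefore reaches the scaffold and associates with it while having neither the cluster nor a replacement for it. You do not need extra point mutants to make your claim.

Show the images, inputs and co-IPs together, and report that the cluster promotes nuclear accumulation but is not required for association in these cells. As with any co-IP, avoid claiming direct contact.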